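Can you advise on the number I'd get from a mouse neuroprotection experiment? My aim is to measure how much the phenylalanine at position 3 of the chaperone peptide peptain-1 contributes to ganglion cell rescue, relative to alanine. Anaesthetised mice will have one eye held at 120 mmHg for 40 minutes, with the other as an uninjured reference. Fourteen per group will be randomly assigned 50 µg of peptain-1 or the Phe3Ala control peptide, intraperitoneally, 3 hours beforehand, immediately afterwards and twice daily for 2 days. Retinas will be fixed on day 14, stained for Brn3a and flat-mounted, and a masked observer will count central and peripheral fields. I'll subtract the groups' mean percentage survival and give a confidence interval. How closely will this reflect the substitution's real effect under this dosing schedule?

Let's write down the quantity we want: survival with peptain-1 minus survival with Phe3Ala, under this schedule. If phenylalanine offered no advantage over alanine, the groups would have the same expected survival and our difference would scatter around zero.

We might worry that Phe3Ala still protects, since only one residue has changed. It may well do so, and that would matter if we were using it as an inert baseline for total protection. Here, retained activity is part of the answer. If, for illustration, survival were 80% with peptain-1 and 70% with Phe3Ala, the substitution would cost 10 percentage points whatever untreated survival was. Changes in peptide stability or delivery also belong to the substitution's effect at this dose.

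Now let's consider what we count. Brn3a staining marks ganglion cells still expressing that transcription factor, and injured cells can lose it before dying. To distort our difference, one peptide would have to leave a substantial population alive but unstained. By day 14, most of the acute death and transient suppression should have passed, so this is probably a small effect.

Finally, systemic peptide reaches the reference eye too. It would have to change that eye's count differently between groups to bias the ratio, and a brief course of a protective peptide is unlikely to alter ganglion cell numbers in an uninjured adult retina.

We should therefore get an essentially unbiased estimate of the substitution's effect under this regimen, limited mainly by animal variation. As a rough guide, a between-mouse standard deviation of 10 to 15 points would give a 95% interval of about ±8 to ±12 points with fourteen per group. A result near zero would mean that alanine does about as well within that margin, without telling us whether both peptides protect or neither does.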